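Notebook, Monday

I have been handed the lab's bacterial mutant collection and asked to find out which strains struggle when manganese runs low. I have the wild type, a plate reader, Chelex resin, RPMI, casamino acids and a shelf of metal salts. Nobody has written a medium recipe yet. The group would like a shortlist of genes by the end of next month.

My instinct is to change one variable and put back everything but manganese. But what would the iron do? Many enzymes accept either metal, and 1 µM iron can be enough to make a sensitive mutant look healthy. I would never know I had lost it. That masking is known from just one gene, and substitution is an untested explanation, so I need to look for it myself.

I'll Chelex-treat RPMI containing 1% casamino acids and return only 1 mM MgCl₂ and 100 µM CaCl₂. My overnight cultures belong in this too, or they will bring stored metal along. I'll dilute them 1:100 into that base, into separate 1 µM additions of manganese, iron and zinc, and into all three combined.

Then I'll divide mutant by wild-type density, blank-corrected and before growth levels off. I want ratios below one that manganese pulls toward one, whether or not iron does too.

Can I call those manganese-specific? With three metals missing, I can't yet. I'll check whether each defect deepens without the manganese importers, relative to the importer-deficient parent.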